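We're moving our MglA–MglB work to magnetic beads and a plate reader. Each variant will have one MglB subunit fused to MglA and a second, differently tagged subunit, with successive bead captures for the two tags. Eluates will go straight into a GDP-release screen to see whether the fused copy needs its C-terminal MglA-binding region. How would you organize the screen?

Double capture tells you what was on the beads, which can differ from what is later in the wells. Your deletion makes the complex partly fall apart, liberating full-length MglB dimers that conceivably account for its near-normal GDP release.

Give each variant a mock run at the plate's buffer, concentration, temperature and duration. Then gel-filter it and identify peaks by light scattering or subunit ratio, because free dimer and intact complex coelute. Add hydrolysis against the fused wild type to reveal the defect. Score only intact variants for dispensability, and enter the rest as mixtures.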